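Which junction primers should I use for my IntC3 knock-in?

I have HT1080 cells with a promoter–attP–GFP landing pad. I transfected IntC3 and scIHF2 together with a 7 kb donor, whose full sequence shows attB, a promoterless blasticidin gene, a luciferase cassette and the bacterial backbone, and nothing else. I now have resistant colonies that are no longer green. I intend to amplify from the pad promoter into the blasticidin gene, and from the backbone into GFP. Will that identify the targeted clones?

Yes, those are the right pairs. IntC3 calls for a different map when a donor carries attL as well as attB. In that case the pad tends to recombine with attL, and a screen built around attB can miss the insertions. Your plasmid has attB as its only att site, so that competition cannot occur and the ordinary attP × attB prediction applies.

1. Open the donor at attB and align it with the pad. The reaction is POP′ × BOB′ → POB′ + BOP′, which puts attR upstream and attL downstream. Your locus should read genomic flank, promoter, attR, blasticidin gene, luciferase cassette, backbone, attL, GFP, genomic flank.

2. Compare that with your selection. The resistance gene lands directly behind the pad promoter and GFP is displaced from it, which fits the colonies you picked. You still need PCR, because a random insertion combined with a silenced reporter could look the same.

3. Run your two reactions. Put the backbone primer near the end that adjoins attB in the plasmid, pointing toward that site. Use parental DNA and donor plasmid as negative controls, and amplify an unrelated genomic locus to show that each preparation works.

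4. Subclone colonies that give both bands, then sequence the products to confirm attR and attL. A short PCR across the empty pad is also useful, since that band should disappear from a pure clone with a single, occupied pad.

5. Check the arrangement inside the insert by PCR. For copy number, use a Southern digest that gives a fragment extending from the donor into the neighboring genomic DNA.

The backbone will be present, as it is whenever a whole circle enters through one site. If that matters for your luciferase assay, it will need its own removal step. Otherwise, go ahead and order the primers.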